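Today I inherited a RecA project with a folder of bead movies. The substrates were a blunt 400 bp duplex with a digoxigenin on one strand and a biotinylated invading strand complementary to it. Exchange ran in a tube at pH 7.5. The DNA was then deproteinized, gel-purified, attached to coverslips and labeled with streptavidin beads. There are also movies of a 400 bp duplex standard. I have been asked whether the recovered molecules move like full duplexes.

A short blunt target at pH 7.5 makes me pause. Such targets hardly react when they are already fixed to a surface and a bead-bound filament must invade without applied force. For that experiment, I would leave 35–40 nucleotides unpaired at both ends of the anchored strand, complementary to the invader.

Here, though, exchange took place in a tube, where blunt duplexes do react. The surface and beads came in after RecA was gone. I have no reason to redesign the DNA or lower the pH, and I can analyze these movies in the ordinary way.

I will correct for drift, discard stuck beads and those with lopsided excursions, and calculate each remaining bead's root-mean-square displacement from its anchor point. After confirming that bead size, buffer and exposure match, I will process the standard with the same time window and compare the distributions. My report will give the fraction of tethers within the standard's range, with its uncertainty. That fraction describes the recovered molecules, so I will not call it the reaction yield.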